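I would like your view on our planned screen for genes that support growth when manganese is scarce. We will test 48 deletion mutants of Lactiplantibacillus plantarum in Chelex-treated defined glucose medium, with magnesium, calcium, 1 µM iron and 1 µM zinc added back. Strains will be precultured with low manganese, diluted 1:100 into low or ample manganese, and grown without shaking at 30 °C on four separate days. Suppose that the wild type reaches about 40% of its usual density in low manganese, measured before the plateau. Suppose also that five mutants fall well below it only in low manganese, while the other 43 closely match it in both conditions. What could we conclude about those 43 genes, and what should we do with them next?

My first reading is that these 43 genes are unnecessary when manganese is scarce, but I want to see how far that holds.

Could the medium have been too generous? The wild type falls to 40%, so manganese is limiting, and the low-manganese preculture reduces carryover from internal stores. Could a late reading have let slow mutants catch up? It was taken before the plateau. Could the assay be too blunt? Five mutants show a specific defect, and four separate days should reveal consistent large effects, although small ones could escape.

Could another metal have done manganese's job and concealed a defect? Zinc is generally a poor functional replacement. Iron can substitute in some species, so the organism matters here. L. plantarum is well known for relying on a large manganese pool and making almost no use of iron, which leaves me no reason to distrust the cultures because they contain it.

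Is there anything left that repeating the 43 would resolve? I see nothing that bears on the question asked. A gene might have a backup, or matter under some different stress, but neither possibility changes the finding that the cell manages without it here.

I would conclude that each of the 43 can be deleted singly without appreciably harming growth at this level of manganese scarcity. I would shelve those strains with that description and move on to the five hits, reintroducing an intact copy of each gene to confirm that it restores growth when manganese is low. I am confident of this reading for effects large enough to measure, and it stops short of claiming that the 43 have no connection with manganese.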